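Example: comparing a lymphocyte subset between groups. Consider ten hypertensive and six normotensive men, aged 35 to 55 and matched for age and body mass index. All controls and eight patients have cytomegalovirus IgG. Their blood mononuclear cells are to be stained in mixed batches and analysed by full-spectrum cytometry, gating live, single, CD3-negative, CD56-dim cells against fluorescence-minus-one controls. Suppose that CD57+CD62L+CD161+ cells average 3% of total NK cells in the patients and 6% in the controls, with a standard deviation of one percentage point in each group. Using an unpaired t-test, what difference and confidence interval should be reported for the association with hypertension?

The feature I would check before doing the calculation is the cytomegalovirus imbalance. CMV reshapes the NK compartment, notably by expanding CD57-positive cells that tend to be low in CD62L and CD161, and both of your seronegative men are patients. Could those two be pulling the patient mean down?

Your numbers put a tight limit on that. With ten patients and a standard deviation of one point, the squared deviations sum to nine. Even if those two men accounted for all of that variation, they could lie only about 1.9 points below the mean, and removing them would raise it from 3% to about 3.5%. The seropositive patients would still be about 2.5 points below the controls, all of whom are seropositive. Serostatus therefore cannot explain the gap, although you can show the comparison of eight against six as a sensitivity analysis.

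For the main analysis, the pooled standard deviation is 1, so the standard error is the square root of (1/10 + 1/6), or 0.516 points. With 14 degrees of freedom, the critical t is 2.145, giving a margin of 1.11 points.

Report that the subset was 3.0 percentage points lower in the hypertensive men, at 3% versus 6% of total NK cells, with a 95% confidence interval of 1.9 to 4.1 points lower (t = 5.8, 14 degrees of freedom, p < 0.0001). This is an association between hypertension and the subset's relative frequency in these men.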